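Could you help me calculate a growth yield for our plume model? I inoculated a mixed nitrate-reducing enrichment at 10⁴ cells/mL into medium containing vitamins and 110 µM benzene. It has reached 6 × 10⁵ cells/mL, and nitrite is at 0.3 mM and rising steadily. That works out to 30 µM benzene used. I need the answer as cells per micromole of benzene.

These data cannot give that yield, because your denominator is probably near zero. In such dilute transfers, early cells and nitrite can come from nondegraders, apparently feeding on vitamins. Benzene consumption tends to begin once nitrite accumulation slows.

Follow benzene by gas chromatography in replicate bottles. Include uninoculated, benzene-free and vitamin-free controls, since the background donor is uncertain. Estimate degrader numbers as copy-number-corrected 16S fractions times total counts. Then, over an interval when benzene actually falls, divide the increase in degraders by the measured loss, and give the model that value.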